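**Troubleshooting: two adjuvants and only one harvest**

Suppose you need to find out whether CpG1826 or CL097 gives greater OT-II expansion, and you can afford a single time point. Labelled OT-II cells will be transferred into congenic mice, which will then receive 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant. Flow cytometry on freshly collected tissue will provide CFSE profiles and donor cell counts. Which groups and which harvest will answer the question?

**Assessment.** A conventional immunisation will do. These agonists give misleading results when they sit at 1 μg/ml in co-cultures of GM-CSF bone marrow dendritic cells and OT-II cells. There they suppress proliferation, and arms containing L-NMMA and indomethacin help with interpretation. Your T cells will meet antigen inside the mouse and go straight to the cytometer. In that setting CpG boosts expansion, and the agonists can be told apart without inhibitors.

**Procedure.**

1. Give every recipient the same number of OT-II cells from one pooled preparation, so that final counts are comparable.
2. Randomly assign age- and sex-matched recipients to CpG, CL097 or no agonist. The last group shows what antigen and emulsion achieve by themselves.
3. Immunise at the planned doses, holding the injection site, volume and emulsion preparation constant.
4. Do not spend animals on inhibitor groups. Systemic indomethacin does not improve expansion with these agonists, and neither does the nitric oxide synthase inhibitor aminoguanidine.
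5. Use your one harvest for spleens on day eleven. This is the choice that matters most, because proliferation in lymph nodes on day four does not discriminate between the two compounds.
6. Count the live cells from each spleen and stain for CD4 and the congenic marker. Multiply the live total by the fraction of live cells that are donor CD4 cells to obtain OT-II cells per spleen.
7. Compare the agonist groups with each other and with the control, treating each mouse as one replicate.

**Interpretation.** Expect CL097 to be the weaker adjuvant. The counts can be read at face value, with no correction for what happens in culture. A different dose or formulation could change the order, so record the regimen with the result. Proceed with whichever agonist yields the larger splenic OT-II population.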